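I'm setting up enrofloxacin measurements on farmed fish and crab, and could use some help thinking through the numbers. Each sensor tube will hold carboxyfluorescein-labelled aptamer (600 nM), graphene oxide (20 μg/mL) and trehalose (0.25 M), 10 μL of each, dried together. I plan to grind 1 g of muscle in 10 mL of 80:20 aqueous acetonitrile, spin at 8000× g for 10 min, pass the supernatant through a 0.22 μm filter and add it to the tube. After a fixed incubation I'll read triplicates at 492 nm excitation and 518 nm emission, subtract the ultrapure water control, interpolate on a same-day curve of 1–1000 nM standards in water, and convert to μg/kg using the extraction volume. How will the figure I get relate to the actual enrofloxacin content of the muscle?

Let's follow the aptamer as the tube rehydrates. In a standard, it wakes up in water, largely quenched on graphene oxide, and lights up when binding enrofloxacin helps release it. In a sample, it spends the whole incubation in extraction solvent, because spinning and filtering remove no acetonitrile.

Whether our 80:20 means 80% or 20% acetonitrile, that is a large change. The solvent alters the base stacking that forms the binding pocket, the adsorption of DNA on graphene oxide and the brightness of fluorescein. We might tolerate a few percent, but here we should expect both baseline and slope to move.

The aptamer also meets tissue salts, which strengthen adsorption, and soluble biomolecules, which can displace it. Meanwhile, the extract sets the pH that the dye experiences. Tissue autofluorescence is probably the smaller problem, but the water blank corrects none of these effects. How much error can we afford? At 359 g/mol and 10 mL per gram, 1 nM corresponds to about 3.6 μg/kg. Even 100 μg/kg gives only 28 nM, so a modest baseline shift could rival the whole signal.

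Our figure therefore won't reliably represent the muscle content. Drug-free tissue could read positive if the extract releases aptamer, while impaired binding could hide real residues, and the net direction needs a test. We should evaporate the acetonitrile, redissolve in binding buffer and calibrate in identically processed blank fish and crab extracts. We can then check recovery with muscle spiked before extraction and confirm a few samples by LC-MS/MS.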